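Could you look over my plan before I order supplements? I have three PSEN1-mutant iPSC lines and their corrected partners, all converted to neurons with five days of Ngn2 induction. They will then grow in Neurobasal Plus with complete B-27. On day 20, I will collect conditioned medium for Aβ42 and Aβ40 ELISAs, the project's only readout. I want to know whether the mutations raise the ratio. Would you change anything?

Keep your medium. The supplement becomes a concern when you compare respiration or oxidative stress in these neurons, because its antioxidants probably buffer the stress that lowers mutant spare respiratory capacity. For that work, I would make B-27 minus antioxidants the primary condition from day 5 and allow until day 20 with Ngn2 alone, or day 12 with added miR-9/9* and miR-124. Labs disagree about that effect, so check both supplements side by side if you ever add respirometry.

Your only endpoint is secreted amyloid, which can be measured in complete B-27, so proceed as planned.

1. Plate all lines at equal density and feed them on the same schedule.
2. Condition equal volumes from day 17 to day 20, including a cell-free blank.
3. Collect into low-binding tubes, spin out debris and freeze aliquots.
4. Confirm that both peptides fall within their standard curves, then divide Aβ42 by Aβ40 for each well.
5. Compare each mutant with its corrected partner, treating independent differentiations as your replicates.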